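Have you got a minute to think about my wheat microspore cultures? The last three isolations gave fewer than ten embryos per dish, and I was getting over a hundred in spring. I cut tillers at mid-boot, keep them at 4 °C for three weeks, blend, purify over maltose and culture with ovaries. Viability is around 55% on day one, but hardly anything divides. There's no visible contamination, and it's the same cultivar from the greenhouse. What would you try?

My best bet is that the donor plants have changed with the season. Warmer greenhouse conditions can reduce embryogenic response, and also shift microspore stage relative to the boot, so mid-boot may now be too late.

Check stage first. Squash anthers from central florets in acetocarmine or DAPI, both at cutting and after the cold treatment. You want mostly mid to late uninucleate cells at cutting. If they're binucleate or filling with starch, cut earlier. If the stage is right, raise donors in a cabinet at about 18/15 °C with a bright 16 hour day, steady feeding and no sprays near booting.

Next comes damage during storage or isolation, since 55% viability is somewhat low. Measure it straight after purification. If it's already poor, compare two weeks of cold with three, shorten the blending and keep everything chilled. If it drops overnight, make fresh medium and check pH and osmolality.

Weak ovaries or low density could also stall division. Use fresh ovaries from just before anthesis and match your spring density, with around 10,000 viable cells per ml as a starting point.

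For the next isolation, split one preparation between old and fresh medium, and run a responsive cultivar such as Pavon alongside if available. Look for divisions at days seven to ten. If you need lines urgently, maize pollination is the dependable fallback.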